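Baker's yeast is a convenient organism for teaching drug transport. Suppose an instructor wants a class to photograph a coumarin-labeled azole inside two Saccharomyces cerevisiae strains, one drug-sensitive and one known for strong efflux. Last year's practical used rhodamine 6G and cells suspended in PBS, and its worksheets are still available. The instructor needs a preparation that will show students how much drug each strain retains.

Choose the loading medium by experiment before revising the worksheets. In Candida albicans, a coumarin azole can give no visible staining in buffer, even with glucose, yet distinguish sensitive from high-efflux cells in rich broth. Last year's recipe might therefore give the class two blank slides. The evidence is narrow, and the proposed need for growth is an inference, so baker's yeast requires its own check.

Test both strains in PBS, in PBS with 2% glucose, and in YPAD, beginning with 1 µM probe for two hours. For the YPAD samples, make a 1:50 dilution of an overnight culture and shake it at 30 °C for two hours before dosing. Wash in PBS and record cell intensity minus background. Adopt the medium in which the sensitive strain lights up and its partner stays dim, then find the smallest dose that labels clearly.

Sample several exposure times too, and have students stop before any abrupt brightening. The tagged molecule remains a drug, and prolonged treatment can boost its uptake, probably by making membranes leaky. Disregard dark slides whenever the sensitive strain is also dark.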